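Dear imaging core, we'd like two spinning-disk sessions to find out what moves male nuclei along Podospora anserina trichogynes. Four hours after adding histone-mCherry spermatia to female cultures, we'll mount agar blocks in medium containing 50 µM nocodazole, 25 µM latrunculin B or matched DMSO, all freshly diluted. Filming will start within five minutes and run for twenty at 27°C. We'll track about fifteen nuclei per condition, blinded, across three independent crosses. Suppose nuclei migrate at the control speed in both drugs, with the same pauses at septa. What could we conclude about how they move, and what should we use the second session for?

Fifteen nuclei per condition across three crosses should reveal an arrest or a large slowdown, though perhaps not a modest one. Blinding and matched DMSO deal with scoring bias and solvent effects. The harder quantity to estimate is how much cytoskeleton would remain during filming.

Is there time for the drugs to arrive? A small molecule diffuses across 100 µm of water in about ten seconds, but needs roughly a quarter of an hour or more for a millimeter. Exposed trichogynes should be reached quickly, while those buried in agar or pressed beneath the block could lag through much of the movie. The block also dilutes the drug if its volume rivals that of the mounting medium.

Are the doses high enough to make up for that? Both greatly exceed what sensitive animal cells need, and fresh dilution makes decay unlikely. Yet the concentration inside a fungus depends on uptake and efflux, and fungal tubulins vary widely in nocodazole sensitivity. Stable microtubules can also outlast a twenty-five-minute exposure. Because the nuclei have had four hours to engage their tracks, the drugs must dismantle existing structures, and a few survivors might suffice.

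Unchanged speeds and septal pauses would therefore fit movement independent of both polymers, or either system covering for the other. They would equally fit drugs that never disrupted their targets, and histone-mCherry cannot distinguish these cases. You could conclude only that these treatments, as applied, did not detectably alter migration. Combining the drugs next would leave the same ambiguity if nothing changed.

Use the second session to see whether microtubules and actin actually disappear in trichogynes under identical mounting and timing. Use female strains with tubulin and F-actin reporters if available, or otherwise fix and stain treated blocks alongside DMSO controls. If the filaments persist, discard the negative result for that drug and lengthen exposure or change inhibitor, for example to benomyl for microtubules. If they vanish while nuclei keep moving, neither system alone appears necessary over that interval, and the combined treatment becomes the next experiment.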